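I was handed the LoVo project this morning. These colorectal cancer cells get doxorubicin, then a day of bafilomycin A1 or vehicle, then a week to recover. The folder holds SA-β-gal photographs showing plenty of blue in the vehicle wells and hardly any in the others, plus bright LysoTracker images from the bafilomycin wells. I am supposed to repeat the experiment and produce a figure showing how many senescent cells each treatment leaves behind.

Before I count anything, I need to ask what a pale cell means. The color comes from a lysosomal enzyme, and bafilomycin disrupts lysosomes. A week sounds like ample recovery, but staining can still be nearly absent by then in big, p21-rich cells. LysoTracker cannot reassure me, since it can rebound strongly while the stain stays blank. Adding markers won't help either if blue remains compulsory. My definition has to work without it.

I'll set up both arms plus untreated cells, with dishes to count and harvest before the inhibitor, at washout and a week on.

Doxorubicin often leaves polyploid cells, so DNA content gives me one handle. I'll put the adherent cells into 70% ethanol, stain with propidium iodide plus RNase, and record 10,000 events or more on a log axis. My doublet gate must spare the giants. Untreated G1 cells will fix the 2C position for aligning everything, and I'll reuse one set of gates for 2C, 4C, 8C and 16C. Side scatter is tempting, but bafilomycin can raise granularity too.

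The figure needs the share of intact singlets above 4C, and that share times the dish count. Otherwise, delayed diploid regrowth could look like a gain in polyploid cells.

Ploidy misses cells stopped at 2C or 4C, so I also need imaging, which becomes my main readout if giants are rare. After 24 hours of EdU, I'll count unlabeled cells exceeding the untreated 95th percentiles for size and p21. I'll add IL-8 and VEGF secretion per cell, with a death assay because dying cultures can also have high IL-8.

The evidence behind all this is slim, and LoVo may differ. I'll stain separate wells for SA-β-gal and look for agreement with my score in the vehicle arm. Losing only the blue after bafilomycin would point to interference. Spare dishes will tell me whether growth resumes.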